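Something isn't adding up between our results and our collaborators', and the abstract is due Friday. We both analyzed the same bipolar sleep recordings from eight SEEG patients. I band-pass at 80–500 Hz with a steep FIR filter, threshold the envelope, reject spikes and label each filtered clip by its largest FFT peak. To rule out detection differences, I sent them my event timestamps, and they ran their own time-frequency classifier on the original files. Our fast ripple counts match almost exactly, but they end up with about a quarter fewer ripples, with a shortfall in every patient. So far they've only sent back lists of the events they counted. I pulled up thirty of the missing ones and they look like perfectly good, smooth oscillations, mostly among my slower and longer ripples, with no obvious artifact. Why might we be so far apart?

My best bet is that your extra ripples are gamma bursts whose true peak lies below 80 Hz. Brief bursts have broad spectra, so your steep filter removes that peak but passes its upper shoulder, leaving a smooth oscillation whose largest FFT peak falls just above the cutoff. Your method has to call that a ripple, while their classifier sees the original signal and can place it below the band. That fits the slower, longer events, the shortfall in every patient and the matching fast ripples. Filtered clips would look convincing either way.

The next candidate is filter ringing from sharp transients that escaped your spike rejection, though I'd expect those events to be shorter. The other is a difference in definitions, such as their ripple band starting at 90 or 100 Hz. Ask today for their band limits, acceptance criteria and output for the omitted timestamps.

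You can test this without waiting. Take a second of unfiltered data around each of your thirty events, plus thirty ripples you both accepted, and plot the raw traces with time-frequency maps from about 30 to 500 Hz, normalized to nearby baseline. Gamma will form a blob centered below 80 Hz, a transient will form a broad vertical streak, and a true ripple will have its own peak above 80 Hz. Also plot a histogram of your FFT peaks for all the missing events. A pileup just above 80 Hz supports a band-edge problem, while the unfiltered maps distinguish leakage from a different cutoff.

If it's gamma or ringing, keep your detections but reclassify from the unfiltered data, requiring a distinct peak. Search from well below 80 Hz, watching for mains noise, since starting at 80 Hz would hide the gamma peaks again. Report gamma events separately, as they may still mark epileptic tissue. If the missing events are true ripples, agree on one definition and both rerun.

For Friday, use the reconciled counts. If time runs out, report the events both methods accept, state that criterion, and check that your conclusion holds with either set. Because they used your timestamps, describe the agreement as validating classification only.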